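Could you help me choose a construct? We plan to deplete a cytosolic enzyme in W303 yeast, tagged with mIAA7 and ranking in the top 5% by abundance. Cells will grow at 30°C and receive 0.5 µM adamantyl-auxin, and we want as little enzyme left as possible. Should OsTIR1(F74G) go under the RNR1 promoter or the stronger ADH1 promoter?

Reaching for the stronger setting can backfire when it carries a process past its optimum. With this receptor, the very strong TDH3 promoter can increase loss before treatment yet leave more target afterwards, possibly because excess receptor binds target and ligase separately.

That requires a surplus, however, and your options run only from weak to moderate. Across that range, more receptor still helps. RNR1 gives somewhat slower degradation and is a poor choice for so plentiful a target.

Take the stronger one and integrate OsTIR1(F74G) under ADH1. Add auxin to growing cells as planned, and follow them for at least two hours, since proteins this abundant can need that long or longer.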